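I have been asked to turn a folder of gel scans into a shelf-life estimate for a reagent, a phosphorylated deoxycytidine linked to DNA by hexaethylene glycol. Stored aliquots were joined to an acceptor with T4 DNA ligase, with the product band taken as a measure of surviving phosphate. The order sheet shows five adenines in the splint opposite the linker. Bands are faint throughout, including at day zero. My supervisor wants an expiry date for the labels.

I cannot fit decay until fresh material ligates well. This linker typically spans 19 Å, about two stacked bases, so five adenines probably prop the ends too far apart. Their tidy stacking works against me, whereas surplus thymidines could loop away. Longer exposures would not repair such poor capture. I will order a splint with two unpaired thymidines and compare both splints on fresh reagent, since the geometry is only an inference. If most of it now ligates, I will reassay the stored aliquots and estimate shelf life from those measurements.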